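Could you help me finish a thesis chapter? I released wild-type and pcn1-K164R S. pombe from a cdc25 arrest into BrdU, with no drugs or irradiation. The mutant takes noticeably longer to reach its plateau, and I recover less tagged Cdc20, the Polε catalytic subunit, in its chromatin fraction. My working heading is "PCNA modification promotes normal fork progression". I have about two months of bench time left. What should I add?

For now, change the heading to "pcn1-K164R impairs replication". The allele is probably hypomorphic, meaning that the clamp itself works less well. Cells lacking the ubiquitin ligase Rad18 replicate at close to normal bulk speed, and neither they nor cells lacking the SUMO ligase Pli1 show a clear Polε loss. Your data therefore don't yet suggest a role for modification.

Spend the first month on genetics. Repeat both assays with rad18Δ, pli1Δ and rad18Δ K164R beside your current pair, timing entry separately from progression. Not every group sees the same pattern, so you need your own controls. Call something ubiquitylation-dependent only if both rad18Δ and K164R show it and the double adds nothing.

Then concentrate on rad18Δ. Sequence BrdU immunoprecipitates across S phase. Multiply each bin's enrichment over input by the fraction of total incorporation completed, and divide by its fully replicated enrichment. Fit cumulative normal curves against overall progress, and compare strains at one quarter, half and three quarters complete. I would expect late regions between origins to trail. Back that up by testing for reduced chromatin PCNA late in S phase and increased labelled gap filling.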